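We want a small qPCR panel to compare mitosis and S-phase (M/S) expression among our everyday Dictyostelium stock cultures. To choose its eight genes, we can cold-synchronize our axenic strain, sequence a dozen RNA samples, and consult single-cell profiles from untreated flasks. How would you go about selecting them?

You'll be choosing markers in a manipulated population for use in unmanipulated ones. Whatever forces cells into step may colour their expression for a while afterward, and marker RNA can peak before there is anything to see.

Here the eye-catching division comes within 2–3 hours of release, but it poorly represents normal M/S expression, probably because of the cold. Growth genes are peaking by 3 hours, so a panel chosen there could measure growth under the wrong name.

Take your genes from the hours before the second division, which comes near 8 hours. Sequence hourly from 0 to 10 hours, leave 0–2 out of the comparison, and shortlist genes peaking at 5–7 hours that are significantly above their 3-hour level. These times are tentative, so confirm that M/S markers from your untreated cells peak there too. Then pick eight well-detected, nonribosomal genes from the shortlist that decline by 8 hours.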